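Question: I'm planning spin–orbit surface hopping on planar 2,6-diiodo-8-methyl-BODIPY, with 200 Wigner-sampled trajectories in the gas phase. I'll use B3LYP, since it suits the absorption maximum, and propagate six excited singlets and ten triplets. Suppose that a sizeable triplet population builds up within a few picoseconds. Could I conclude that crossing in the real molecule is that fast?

Best answer: Your evidence for the functional concerns one kind of excitation, while your conclusion depends on another. An approximate method makes different errors for different kinds, so agreement on the states you can see doesn't vouch for the dark ones that mix with them.

The absorption maximum tests a ππ* singlet, whose coupling to the neighbouring ππ* triplets is just a few cm⁻¹. The large couplings, sometimes above 1,000 cm⁻¹, are to excitations from iodine's in-plane lone pairs. These nπ* states move charge onto the ring, and B3LYP, with little exact exchange, drops them by more than 1 eV. Halving a gap roughly quadruples the mixing, so some of your speed could be artificial. How much hasn't been established.

Before interpreting any time constant, you need a functional that gets those high states right. Run ADC(2) at the ground-state geometry, starting with ten roots of each spin and extending until you have the nπ* states of both iodines and the lowest C–I σ* states. Compare functionals state by state, by orbital character, and discard those that put them far too low. M06-2X and Tamm–Dancoff BHLYP are the best bets. Finally, confirm that your sixteen states still cover the strong partners with the functional you adopt.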